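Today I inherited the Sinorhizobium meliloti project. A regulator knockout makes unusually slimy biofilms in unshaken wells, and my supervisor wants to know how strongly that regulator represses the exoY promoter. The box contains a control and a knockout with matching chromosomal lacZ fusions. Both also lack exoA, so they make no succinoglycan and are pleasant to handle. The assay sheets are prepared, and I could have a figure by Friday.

A quick figure could show repression that barely exists in slime-producing cells. Losing exoA might interact with the knockout, and sharing the deletion would not cancel that. I will build both reporters with exoA intact, grow them in unshaken wells, disperse them fully, and report their knockout-to-control ratio with its confidence interval. The inherited pair will run alongside as a separate interaction test, analysed by two-way ANOVA on log activity. The evidence for such distortion comes from another species, so I need that comparison to learn whether it happens here.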